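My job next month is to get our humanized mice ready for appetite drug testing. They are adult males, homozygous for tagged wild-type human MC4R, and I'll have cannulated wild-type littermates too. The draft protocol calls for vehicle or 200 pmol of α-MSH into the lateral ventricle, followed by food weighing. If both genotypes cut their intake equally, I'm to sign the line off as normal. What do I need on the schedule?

Above all, I need to add a 40 pmol dose of α-MSH. Males like ours reduce feeding normally at about 200 pmol but fail to respond at about 40, where littermates still do. The draft would have me approving a less sensitive line.

Both genotypes will therefore get 2 µL of artificial cerebrospinal fluid containing 0, 20 or 100 pmol/µL. I'll inject two hours before lights off, measure five hours of intake, and divide by what each mouse ate in that window the day before. My test is the genotype-by-dose interaction, since separate significance tests won't tell me whether the genotypes differ.

The low dose has to work in littermates, so I'll raise it if it doesn't. If everything responds maximally, I'll go lower. Should the knock-ins never respond, I'll try a stronger agonist and look at surface expression.

I'll sign off on normal α-MSH sensitivity only if submaximal responses match. If the knock-ins lag at the low dose alone, I'll report reduced sensitivity and book littermates into the drug tests.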